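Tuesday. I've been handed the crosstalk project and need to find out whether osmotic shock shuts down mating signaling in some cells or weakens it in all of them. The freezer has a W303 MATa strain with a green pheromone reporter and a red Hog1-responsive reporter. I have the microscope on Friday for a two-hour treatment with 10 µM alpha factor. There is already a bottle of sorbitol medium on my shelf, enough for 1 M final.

That bottle is tempting, but tolerating sorbitol doesn't mean tolerating it alongside pheromone. I could lose around a third of my cells, and corpses that shine red without turning green would look exactly like selective shutdown. KCl should keep losses to several percent. I'll make synthetic complete with 1.5 M KCl and 20 µM alpha factor, then mix it 1:1 with culture. My strain might differ, so tomorrow I'll count methylene blue staining (0.01%) after each stimulus and after both. On Friday I'll score survivors only, identified without using either color.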